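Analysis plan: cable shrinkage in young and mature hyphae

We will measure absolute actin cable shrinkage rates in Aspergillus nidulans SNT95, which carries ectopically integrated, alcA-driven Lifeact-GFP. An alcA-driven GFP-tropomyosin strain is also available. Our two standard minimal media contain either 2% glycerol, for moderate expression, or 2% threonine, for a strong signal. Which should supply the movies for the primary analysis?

Use the 2% threonine medium, but only after adding an accurately measured 0.01% glucose. Threonine alone causes swollen tips and extra branching, and even glycerol can produce enough Lifeact to slow cables about sixfold. In this strain, the mixture gives less expression than glycerol, keeps tips normal and largely restores dynamics. Tip fluorescence will fall by over nine-tenths, with cables still visible. Glucose at 0.1% would leave almost no signal.

Cultures will grow overnight at 28°C. Rates will come only from in-focus cables, recorded every 100–200 ms for 30–60 s. The separate GFP-tropomyosin strain will provide the benchmark on 2% glycerol, as it lacks clear cables in the mixture. We expect its cables to be somewhat shorter.

To support absolute rates, we will also compare glycerol with threonine at a few glucose concentrations bracketing 0.01%. Should cables stay slow or fade out before accelerating, we will switch to GFP-tropomyosin or a verified single-copy transformant. If dimming makes them faster and shorter, the dimmest trackable condition will supply the primary data.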